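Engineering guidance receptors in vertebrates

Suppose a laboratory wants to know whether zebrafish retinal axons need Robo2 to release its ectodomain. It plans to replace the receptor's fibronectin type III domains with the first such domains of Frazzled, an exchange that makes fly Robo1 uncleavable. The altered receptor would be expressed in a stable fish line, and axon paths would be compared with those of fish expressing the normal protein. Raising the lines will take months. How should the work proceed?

The customary shortcut is to carry a successful design from one family member straight into another, but relatives need not respond alike. This exchange does not even transfer from fly Robo1 to fly Robo3. In cultured cells, the Robo3 chimera keeps the original cleavage pattern and has no detectable binding to the phosphatase RPTP69d. Coexpressing RPTP69d puts a larger share of normal Robo3 on the surface and does nothing comparable for the chimera. Zebrafish Robo2 may or may not suffer similar damage, and a cell culture test costs far less than a fish line.

Begin by choosing the partners relevant to Robo2 in the retina, particularly any that influence its surface level. Express the altered and normal receptors in parallel, with and without each partner.

Next, collect the medium as well as the cells, and blot both for receptor fragments. A useful construct releases less ectodomain at comparable expression. Test each partner by co-immunoprecipitation. Then label intact cells with membrane-impermeant biotin, recover the labelled proteins, and divide recovered receptor by input receptor, allowing for the proportions loaded. Any shift that a partner produces in this surface fraction for the normal receptor should also appear for the altered one. These partner tests are essential, since a phenotype cannot be credited to shedding alone when an interaction has also been lost.

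If the construct fails, a sensible first attempt is to find where Robo2 itself is cut, using truncated receptors as size standards or mass spectrometry of the new end. Introduce small deletions or substitutions there, retain the native domains where possible, and repeat the tests. Moving the boundaries of the exchange is another avenue.

The laboratory should raise fish only from a construct that sheds less with its binding and surface regulation preserved, and should verify cleavage in neural tissue before interpreting axon paths.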